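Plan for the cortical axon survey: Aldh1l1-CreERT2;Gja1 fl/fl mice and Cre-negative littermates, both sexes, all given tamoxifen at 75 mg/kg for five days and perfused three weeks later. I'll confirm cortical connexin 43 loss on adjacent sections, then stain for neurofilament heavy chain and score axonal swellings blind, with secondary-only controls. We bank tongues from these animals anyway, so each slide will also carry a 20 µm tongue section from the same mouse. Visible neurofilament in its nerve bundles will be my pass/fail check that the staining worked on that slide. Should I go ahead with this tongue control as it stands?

The tongue only works as a check if its staining is independent of what I'm doing to the mice. Aldh1l1-driven recombination isn't confined to astrocytes, and some peripheral glia might lose connexin 43. But my readout is neurofilament inside axons, including large myelinated hypoglossal fibres that are packed with it. For a good slide to fail, nearly all of that abundant, long-lived protein would have to vanish within three weeks. I see no plausible route to that from this deletion, and both genotypes receive the same tamoxifen.

Could I simply miss the nerves? A mouse tongue is a few millimetres across, with bundles tens of micrometres wide running throughout its muscle. A section through the body should cut many of them, and 20 µm gives plenty of axon to see while remaining thin enough for antibody to enter. Chance absence should be rare.

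Muscle does autofluoresce, and it can hold endogenous immunoglobulin that an anti-mouse secondary would detect. Still, broad fibres and connective tissue outlines look quite different from tight clusters of axons a few micrometres wide. My secondary-only controls will already show what that background looks like, so I'm unlikely to pass a slide on it.

The strongest objection is that thick peripheral axons are brighter than fine cortical ones, so a somewhat weak run could pass. That would matter if I were using the tongue to calibrate intensity or claiming loss of faint fibres. I am asking it to catch an omitted antibody, a dead reagent or a failed detection step, all of which would blank it. The swellings I'm scoring are enlarged, neurofilament-rich profiles, among the easier things to detect, and ordinary cortical axons will be in view alongside them. Blind scoring with littermates keeps modest variation from favouring either group.

I'm going ahead with the tongue control as planned. It costs one section of tissue I already bank, and I'm confident it answers the limited question I've set it.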